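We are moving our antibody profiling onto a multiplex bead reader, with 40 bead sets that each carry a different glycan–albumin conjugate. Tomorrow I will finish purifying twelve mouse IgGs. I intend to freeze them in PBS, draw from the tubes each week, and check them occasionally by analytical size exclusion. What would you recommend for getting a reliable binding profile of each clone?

Selective-looking glycan signals can come from IgG damaged by freezing, even when size exclusion shows nothing wrong. Before freezing, add one volume of 1 M trehalose to four of antibody, giving 0.2 M, and make single-use aliquots. Judge quality on the beads themselves. Compare a protein-specific control antibody fresh and after repeated freezing in PBS, including dinitrophenylated albumin beads if possible. Any bead set that gains signal is artifact-prone, so set aside clones binding only those. The evidence comes from slide arrays, and this comparison checks whether your beads behave similarly.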